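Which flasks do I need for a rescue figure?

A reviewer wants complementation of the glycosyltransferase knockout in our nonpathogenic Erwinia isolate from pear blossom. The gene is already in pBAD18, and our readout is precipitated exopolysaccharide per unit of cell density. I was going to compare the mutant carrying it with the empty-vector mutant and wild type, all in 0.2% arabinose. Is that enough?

Run every strain without arabinose too, read those flasks first, and add wild type carrying the gene to both conditions. Leakage from pBAD18 can fully restore exopolysaccharide, whereas induction can drive it down to knockout levels. Omit glucose, which represses leakage, and harvest at equivalent growth phases.

Consistent uninduced rescue answers your reviewer even if it vanishes with arabinose. If induction reduces the added strain's yield or growth against wild type with vector, failure at that dose cannot count against your gene. How often this happens is unknown, so keep both conditions.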